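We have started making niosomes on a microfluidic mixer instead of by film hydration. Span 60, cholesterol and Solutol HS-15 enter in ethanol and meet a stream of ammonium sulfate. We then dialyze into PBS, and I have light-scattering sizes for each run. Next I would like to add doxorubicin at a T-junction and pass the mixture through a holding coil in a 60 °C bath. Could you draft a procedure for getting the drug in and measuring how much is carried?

Take the holding coil out of the bath, and replace PBS with pH 9 Tris. Rigid liposomes generally need heat to admit doxorubicin, but this membrane is permeable to it at room temperature. Heating appears to empty the gradient that accumulates the drug. The buffer change should raise measured entrapment about twofold, probably by leaving more doxorubicin uncharged.

1. Set the Span 60, cholesterol and Solutol feed to 55:35:10 by moles, and use 120 mM ammonium sulfate as the aqueous stream.
2. Remove ethanol by dialysis against the same ammonium sulfate solution. Finish any sonication or extrusion now, since later sizing can release drug.
3. Let the vesicles reach room temperature. Shortly before the run, exchange them into 0.1 M Tris, pH 9.0, including any stock already in PBS.
4. Feed vesicles and 1 mg/mL doxorubicin in saline at a 9:1 flow ratio. Begin near 1:10 drug to total membrane mass, which may need optimizing.
5. Collect into a foil-wrapped vial and leave it unstirred on the bench. Withdraw samples 15, 30 and 60 minutes after mixing. About an hour is usual, but entrapment can slip as the gradient fades.
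6. Keep part of each sample whole and immediately pellet the remainder at 4 °C, confirming that your vesicles sediment.
7. Dilute whole sample and supernatant by the same factor in 1:1 isopropanol and Tris. Measure at 482 nm against standards in that mixture, and calculate percent entrapment as 100 × (1 − supernatant concentration/total concentration).
8. Process vesicles with Tris on both sides to measure uptake that requires no gradient. Also pump and spin drug without vesicles, and compare total drug before and after loading, to catch precipitation or degradation.
9. Remove free drug from the product, since a third or more may remain outside.

The support for these conditions is thin, and your mixer may give different yields. Check heated and unheated portions of one run before settling the design.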